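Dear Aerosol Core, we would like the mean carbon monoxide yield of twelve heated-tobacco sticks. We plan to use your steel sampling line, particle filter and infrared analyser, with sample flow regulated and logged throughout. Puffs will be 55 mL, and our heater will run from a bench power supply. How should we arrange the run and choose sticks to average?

Dear colleague, most people would worry about a fading battery, but your bench supply removes that concern.

Your samples will all pass over the same surfaces, which can rob a measurement of anything with an affinity for them. Cotton used to collect salmon mucus lowers antibody readings, for instance, probably by binding the protein. On a rig like ours, nicotine can come through smaller and later with each stick, probably because it dissolves in accumulating condensate. For nicotine, we would keep only the first few sticks after cleaning.

That loss requires a compound the deposit can hold. Carbon monoxide is a permanent gas, barely soluble in such condensate, and passes through particle filters. You can therefore run all twelve consecutively with our ordinary calibration. Integrate each background-subtracted mass concentration over time, multiply by total diluted flow, and average all twelve yields.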